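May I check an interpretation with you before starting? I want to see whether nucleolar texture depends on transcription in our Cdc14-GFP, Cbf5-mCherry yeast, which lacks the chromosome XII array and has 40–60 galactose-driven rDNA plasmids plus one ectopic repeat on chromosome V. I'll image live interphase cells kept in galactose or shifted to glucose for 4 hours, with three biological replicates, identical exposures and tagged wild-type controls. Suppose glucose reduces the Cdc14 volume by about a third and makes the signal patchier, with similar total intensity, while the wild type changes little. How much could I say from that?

The first consideration is that glucose changes metabolism as well as repressing the galactose-driven rDNA. The tagged wild type undergoes the same shift, so its small response argues against a general sugar effect. The single ectopic repeat may remain active, but it is unlikely to replace the output of 40–60 plasmids, and any residual transcription would tend to weaken the contrast.

The wild type does not control for the consequences of losing ribosome production. Over four hours, the engineered cells will slow and may accumulate in G1, with smaller nucleoli. Existing ribosomes are long-lived, however, and simple shrinkage does not readily explain a patchier signal with unchanged total intensity. Comparing cells of similar size and budding state would test this contribution.

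Thresholded volume can also fall merely because a signal dims. Here, identical exposures and similar total intensity make that unlikely and favour redistribution of Cdc14. Volume and patchiness may still be two measures of the same rearrangement.

The result would therefore support the conclusion that the organization of the Cdc14-marked nucleolar compartment depends on ongoing rDNA transcription in this strain, becoming more compact and heterogeneous upon repression. Cbf5 would show whether the RNA-processing compartment changes with it. The claim should specify that these are plasmid-borne genes transcribed by polymerase II, so it does not automatically extend to polymerase I on the native array. Nor does it distinguish the act of transcription from the presence of nascent rRNA and its processing factors, or establish a phase-separation mechanism.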